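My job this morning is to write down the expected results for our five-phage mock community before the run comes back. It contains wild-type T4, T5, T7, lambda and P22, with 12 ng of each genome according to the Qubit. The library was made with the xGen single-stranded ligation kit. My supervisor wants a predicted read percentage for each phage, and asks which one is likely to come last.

It is tempting to put T4 last because its cytosines are hydroxymethylated and glucosylated, yet I think it will come first. The drastic loss of that DNA happens in multiple displacement amplification, whereas xGen handles it fairly well. Meanwhile, Qubit apparently underestimates it by a factor of about three, so our 12 ng was probably nearer 36 ng.

Each prediction should be corrected mass over corrected total. That total is 36 + 4 × 12 = 84 ng, giving T4 about 43% and each of the others about 14%, with no clear loser. This fits the rough expectation of two to three and a half times T4's nominal share.

The factor has little replication behind it, so I will check our own tubes. With RNA and free nucleotides removed, I will calculate absorbance concentration over Qubit concentration for each, then divide T4's value by the typical value of the other four. That number will replace my 3.

I will also warn my supervisor that 43% may be high, because ligation could still penalize T4 somewhat.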